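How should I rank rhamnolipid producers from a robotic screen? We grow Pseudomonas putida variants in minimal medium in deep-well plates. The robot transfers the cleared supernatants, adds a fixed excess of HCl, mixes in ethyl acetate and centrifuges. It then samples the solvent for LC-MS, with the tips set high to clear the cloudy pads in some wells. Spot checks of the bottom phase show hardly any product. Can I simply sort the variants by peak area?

Not yet, because you may be ranking extraction losses. Those pads are interphases, probably rich in protein, and they can withhold half the rhamnolipid or more while the bottom phase looks exhausted. A good producer with a thick pad could appear mediocre.

Fix the acid dose first. Pads are favored by excess acid as well as by insufficient acid. Titrate spare supernatants to find the addition that gives pH 3.0, check it across variants, and raise overshot wells with NaOH before dispensing solvent.

That target has narrow support, from one minimal-medium system, so verify it in your plates. Set up triplicate wells of representative supernatants at pH 2, 3, 4 and 5. Add one part ethyl acetate to five parts sample, seal, mix thoroughly for 30 minutes at room temperature and spin.

Quantify the input and both phases against suitable standards, using measured volumes because ethyl acetate partly dissolves in water. Divide the mass in the solvent by the input mass to obtain recovery. Anything missing from both liquids is presumably in the pad. Rerun the screen at the pH with the highest recovery and smallest pads, and flag wells that still form thick ones.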